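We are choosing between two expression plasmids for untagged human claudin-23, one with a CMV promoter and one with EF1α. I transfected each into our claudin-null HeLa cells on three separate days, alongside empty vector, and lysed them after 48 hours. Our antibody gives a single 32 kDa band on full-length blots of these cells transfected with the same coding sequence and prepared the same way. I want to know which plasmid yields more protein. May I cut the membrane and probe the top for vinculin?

Yes, you can cut it and quantify the 32 kDa band as usual.

Cutting becomes risky when a transfected control is used to predict where an endogenous claudin will run in epithelial cells. There, claudins can form assemblies that survive SDS and migrate far above the monomer. All your samples are transfected claudin-null HeLa cells, and you already know the band's position in that system with your preparation.

1. Measure the protein concentration of each lysate. Keep your established lysis, reduction and heating conditions for every sample.
2. Run a short dilution series to find a load at which both claudin-23 and vinculin give signals proportional to the amount loaded.
3. Load that amount from both plasmids and the empty vector on a gradient gel with a prestained ladder. Put all three transfection days on one gel if they fit.
4. Transfer the proteins, and check with a reversible total protein stain that the transfer is even.
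5. Cut near the 70 kDa marker. Probe the upper piece for vinculin, which runs at about 120 kDa, and the lower piece for claudin-23.
6. Image without saturation, and confirm that the empty vector lanes lack the 32 kDa band.
7. Subtract the local background from each band, then divide the claudin-23 signal by the vinculin signal in the same lane.
8. For each day, divide the normalized CMV value by the normalized EF1α value. Report all three ratios and their geometric mean.

Ratios consistently above one favor the CMV plasmid, and ratios consistently below one favor EF1α. The yield reflects both delivery and expression, so measure the fraction of transfected cells as well if you want to attribute a difference to the promoter itself. For simply choosing the more productive plasmid under your conditions, this blot is enough.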